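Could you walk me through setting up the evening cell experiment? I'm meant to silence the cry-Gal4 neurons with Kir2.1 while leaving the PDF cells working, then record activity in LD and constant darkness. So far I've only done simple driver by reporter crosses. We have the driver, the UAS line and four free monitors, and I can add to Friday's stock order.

Add Pdf-Gal80 to Friday's order, since it blocks Gal4 in the PDF cells. Check its chromosome, use balancers to build a stock carrying it with cry-Gal4, then cross that to UAS-Kir2.1. Allow about two months. Meanwhile, cross the finished stock to UAS-GFP and stain for PDF to confirm those cells lack GFP.

Load 32 males, 2 to 5 days old, each of the experimental genotype, both outcrossed parental controls and cry-Gal4 > Kir2.1 without Gal80, mixing genotypes across monitors. Use 5% sucrose, 2% agar tubes at 25°C, recording five days in 12:12 LD and seven to ten in darkness. Expect weakened evening anticipation with morning anticipation preserved.

Order tub-Gal80ts too, so you can restrict silencing to adults at 29 to 30°C if developmental expression proves lethal.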